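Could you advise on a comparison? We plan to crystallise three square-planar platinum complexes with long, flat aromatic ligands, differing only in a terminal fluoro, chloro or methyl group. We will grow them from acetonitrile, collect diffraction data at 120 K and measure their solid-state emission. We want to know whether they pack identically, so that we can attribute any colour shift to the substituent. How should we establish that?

You need a statement about entire lattices, and comparison software works from selections of molecules. A selection can agree beautifully while everything left out of it disagrees, and a score calculated on the matches won't register the loss.

With elongated organic molecules this happens in two ways. XPac can find a 3-D construct, meaning a shared arrangement repeating in three dimensions, that contains only every other molecule. Mercury's default cluster of 15 can fit inside a double layer and miss a change in stacking. Your complexes have the shape to make me suspect the same risk, though only inspection will tell. The error would be towards sameness, and you might credit the substituent with a colour shift caused by packing.

Use both programs, since their blind spots differ. Run XPac on the metal and common ligand atoms at default tolerances, then display the construct and look for skipped molecules. In Mercury's Crystal Packing Similarity tool, allow molecular differences and overlay at least 20 molecules, preferably 30 for such flat ones, with tolerances of 20% and 20°. Enlarge the cluster if it stays within a double layer. Call a pair isostructural only if the construct takes in every molecule and the whole enlarged cluster overlays.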